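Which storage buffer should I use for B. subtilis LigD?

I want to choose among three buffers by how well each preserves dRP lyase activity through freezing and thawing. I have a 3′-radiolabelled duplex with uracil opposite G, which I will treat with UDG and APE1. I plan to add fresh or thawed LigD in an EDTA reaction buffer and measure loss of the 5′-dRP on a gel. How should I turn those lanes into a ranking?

Your bands start from a one-nucleotide gap. UDG removes the uracil, and APE1 cuts beside the abasic site, leaving dRP on the labelled downstream strand. On this substrate, purified B. subtilis LigD releases no detectable dRP unless it can fill the gap, although the lyase chemistry needs neither metal nor nucleotide. Your EDTA reactions would make good and ruined aliquots look equally dead, and Mn²⁺ alone would not rescue them.

Set up the comparison this way.

1. Prepare the gap as planned, but leave EDTA out of the reaction buffer.
2. Combine 0.53 nM DNA, 0.64 mM MnCl₂ and 10 µM dCTP or CTP. CTP gives more release and favours sealing, so use the same nucleotide throughout. Avoid free dideoxy-CTP, which is inserted poorly and supports little release.
3. Add fresh or thawed LigD to 57 nM, keeping one tube without it. Incubate for 30 minutes at 30°C.
4. Stabilise the remaining dRP with 100 mM fresh NaBH₄ on ice, and run urea-PAGE.
5. Add the sealed product to the unsealed product that has lost dRP. Sealed DNA is as long as uncut starting DNA, so use the no-LigD lane to see how much full-length material was already there.
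6. Compare each thawed aliquot with its fresh counterpart. Expect active enzyme to release only about half to two-thirds of the dRP.

You may wonder why filling matters. LigD probably needs the upstream 3′ end to sit against the downstream duplex, though leftover APE1 may instead cover the site until synthesis pushes it off. You would use the same reaction in either case.

Because this readout also depends on the polymerase surviving, you may want to assay without synthesis. Anneal two adjacent strands to a template with no gap, with an extra, unpaired, 5′-phosphorylated deoxyuridine on the 3′-labelled downstream strand. UDG alone makes this a dangling dRP, which LigD removes without nucleotide or metal, though Mn²⁺ helps.

Then store your enzyme in the buffer that retains the most release after thawing.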